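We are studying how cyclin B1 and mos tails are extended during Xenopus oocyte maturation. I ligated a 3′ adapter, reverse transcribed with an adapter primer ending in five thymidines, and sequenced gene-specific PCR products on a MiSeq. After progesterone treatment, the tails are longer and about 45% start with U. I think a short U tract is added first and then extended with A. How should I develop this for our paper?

Your most valuable next experiment is to measure those junctions without adapter-anchored PCR. Your protocol can make U rival A at position one even when other approaches barely detect it, and no reanalysis of the MiSeq run can rule that out.

1. Prepare ribodepleted RNA-seq libraries from oocytes at the same stages. Obtain a few dozen junction reads or more per gene, enough to tell 45% from a few percent.
2. Check both datasets against the genome so that leftover UTR is not scored as tail. Divide U counts by the tails covering each position.
3. Compare whether U is present, how common it is and where it sits.
4. If the enrichment replicates, look for U followed by A in individual reads before proposing your model. Such tails can be real. If it does not, say that the amplicon pattern may be technical and leave the model out.

Your primer also favors A-ended RNA, so it cannot fairly count the U-only intermediates you predict. Check the lengthening separately on a gel, since that trend may hold either way.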